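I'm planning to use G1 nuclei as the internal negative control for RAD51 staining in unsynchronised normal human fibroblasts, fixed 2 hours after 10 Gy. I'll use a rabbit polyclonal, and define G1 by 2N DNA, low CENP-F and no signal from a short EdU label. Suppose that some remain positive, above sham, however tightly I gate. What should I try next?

Top answer: All your criteria are read at fixation, but your expectation depends on what the cells were when irradiated. Sharpening a test of present state can't separate individuals that reached it by different routes.

Your positives could be perfectly good G1 cells, born from mothers damaged in G2 or mitosis, too late in the cycle to take up EdU. That is the probable source even this soon after a heavy dose. You might otherwise discard a good antibody or announce G1 recombination.

Close that route next. Repeat the sham and irradiated cultures with and without 50 ng/mL nocodazole, added 1 hour before irradiation and left until fixation. Exclude mitotic and 4N cells, and subtract each arm's own sham. If carry-over is responsible, the G1 positives should vanish while S/G2 nuclei keep their foci. In that case, use the G1 nuclei of blocked cultures as your negative control.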